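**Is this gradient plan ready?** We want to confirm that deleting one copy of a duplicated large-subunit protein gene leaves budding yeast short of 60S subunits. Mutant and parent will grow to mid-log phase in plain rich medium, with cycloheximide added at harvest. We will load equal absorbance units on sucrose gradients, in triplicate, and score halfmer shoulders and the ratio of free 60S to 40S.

**Best answer.** You are reading a biological process from a sedimentation position, which goes wrong when a different process fills that position unnoticed. Uncut DNA, for instance, can fold tightly enough to run with a cleavage product on a gel. Halfmers mislead in this way when anisomycin-treated human cells are scored for ZNF598-dependent splitting. They persist in the knockout, possibly as waiting initiation complexes, so that assay needs the shift from polysomes into 60S and 80S.

Your cultures, though, grow without a collision-inducing challenge, and a 40S subunit waiting for its partner is exactly what you want to detect. Halfmers together with reduced free 60S are the textbook signature of a large-subunit shortage in yeast. Run the plan as written, and look for stronger shoulders and a lower 60S-to-40S ratio in the mutant than in its parent.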